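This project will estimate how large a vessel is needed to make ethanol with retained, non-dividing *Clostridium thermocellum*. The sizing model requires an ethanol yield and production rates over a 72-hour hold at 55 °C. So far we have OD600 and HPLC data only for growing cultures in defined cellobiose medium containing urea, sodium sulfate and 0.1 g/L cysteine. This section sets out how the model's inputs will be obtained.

Growth will be arrested by limiting sulfur, with urea retained. Omitting nitrogen can stall fermentation after about a day with half the sugar left, which would lead us to oversize the vessel.

Anaerobically washed cells will be resuspended at OD600 0.6 to 0.7 in carefully deoxygenated medium with 0.01 g/L cysteine, no sodium sulfate, and chlorides replacing other bulk sulfates. Time zero will be the start of the OD plateau, after roughly one doubling. Complete-medium and sugar-free controls will establish normal growth and production from glycogen.

We will measure cellobiose, glucose, ethanol, acetate and lactate. Fermented cellobiose will equal moles consumed minus half the moles of glucose released. Yield will be ethanol formed divided by that amount. Specific rates will be amounts fermented or formed per liter, divided by biomass concentration and elapsed time. The model will use a separate rate for each interval, because activity declines quickly at 55 °C.

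Since the recipe has limited validation, a pilot will check that sugar and activity last 72 hours. The estimate will apply to sulfur-limited cells.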